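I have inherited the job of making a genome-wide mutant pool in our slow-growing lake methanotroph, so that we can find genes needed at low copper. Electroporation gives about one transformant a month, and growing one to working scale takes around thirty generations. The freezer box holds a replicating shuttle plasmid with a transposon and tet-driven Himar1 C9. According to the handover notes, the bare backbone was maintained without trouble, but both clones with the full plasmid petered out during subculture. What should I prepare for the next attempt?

My first requirement is a strain that lasts thirty generations. If leaky transposase costs me a fraction p of cells each generation, my relative yield is (1 − p)^g. Supposing p were 0.2, thirty generations would leave about a thousandth of the normal yield. Early excision or lethal insertions could explain the lost clones, although nobody has measured that. I can make up for a slower enzyme with a bigger culture, so repeating C9 looks like a poor use of a month.

1. I will build E137K, restoring glutamine 131. In E. coli it has roughly 20 times wild-type activity, against 50 times for C9. Q131R-only and wild-type enzymes will be my reserves.

2. I will add a theophylline riboswitch behind the tet promoter, giving low background priority over peak expression. That combination with E137K survives passage and makes insertions in Chlamydia, but I cannot assume it transfers to my host.

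3. I will therefore passage transformants under selection for at least thirty generations beside the empty vector. If they fade while transposon-only and transposase-only controls thrive, I will lower enzyme activity or translation again. Getting a colony does not settle this.

4. I will try anhydrotetracycline alone, theophylline alone, both and neither. The riboswitch might just dampen translation without responding to its ligand.

5. I will expand a stable clone, induce part of it and sequence both portions. Retained plasmid may swamp the reads, so I will count unique transposon-chromosome junctions. If one site keeps appearing, I will look in independent transformants to distinguish a hotspot from an early clone.

6. I will pool separate inductions until new sites level off, checking that sequencing depth is not the limit. A few dozen sites would show that the enzyme works, but would not establish the coverage I need for the copper screen.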